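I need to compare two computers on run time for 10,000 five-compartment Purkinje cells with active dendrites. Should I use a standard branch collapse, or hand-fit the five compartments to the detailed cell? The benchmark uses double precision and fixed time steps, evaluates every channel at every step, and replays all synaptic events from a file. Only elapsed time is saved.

Collapsing a tree moves its spike-generating regions nearer each other, which can change what the cell does. A shortened Purkinje model tends to lose tonic firing, probably because the soma sets off the dendrites prematurely. Anyone studying its output would want a long, slender, active compartment fitted to restore the separation.

Your cells may well lose that mode too. To bias a benchmark, however, the altered firing would have to alter the workload, through adaptive steps or spike traffic, for example. Your steps are fixed, every channel is always evaluated, and the traffic comes from a file. A bursting cell therefore requires the same calculations as a tonic one. Use the standard collapse and run the same job on both machines.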